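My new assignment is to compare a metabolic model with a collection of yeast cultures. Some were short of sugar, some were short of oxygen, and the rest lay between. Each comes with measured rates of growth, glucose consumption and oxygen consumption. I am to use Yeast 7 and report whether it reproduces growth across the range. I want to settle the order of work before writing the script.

Glucose alone would give me a straight line that misses fermentation, so I need to fix both glucose (r_1714) and oxygen (r_1992), entering uptake as negative. Even that leaves a problem. Yeast 7 contains a mitochondrial aspartate transport reaction, r_1117, with no known literature support, and a loop through it inflates growth when glucose is plentiful relative to oxygen. It probably supplies energy without respiration, so agreement in the well-aerated cultures should not reassure me.

I will set r_1117 to (0, 0) everywhere and keep the real aspartate-glutamate exchanger. Then I will maximize growth with and without the block, plotting predicted minus measured growth against the glucose-to-oxygen ratio. The high end should fall while the low end barely moves.

What if the high end stays too high? I will fix the worst case at its optimal growth, minimize summed absolute flux, and look for internal fluxes dwarfing uptake. Any loop reaction unsupported by its protein's documented function gets blocked singly, followed by a full rerun. Only then will I consider fitting ATP maintenance.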